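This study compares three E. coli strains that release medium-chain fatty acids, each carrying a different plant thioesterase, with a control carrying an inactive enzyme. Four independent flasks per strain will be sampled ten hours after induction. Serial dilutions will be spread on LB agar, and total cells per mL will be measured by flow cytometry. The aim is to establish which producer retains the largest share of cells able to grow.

Colonies will be marked after one night at 37°C, then daily at room temperature, with plates protected from drying. We will allow at least five days, extending this provisional window until every strain goes two consecutive days without additions. Strains will be ranked by final CFU/mL divided by total cells/mL, with time to plateau reported separately.

Overnight counts will not determine the ranking, because fatty acid production can delay colony appearance by days, and unequally among similar strains. A slow strain could look worst the next morning despite surviving best.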